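Screening wild tsetse for trypanosomes and Sodalis by PCR

For prevalence surveys, one extract of the head plus proboscis detects Trypanosoma vivax, T. congolense, T. brucei and the symbiont Sodalis glossinidius. This works for trypanosomes in Kenyan Glossina pallidipes, G. austeni, G. brevipalpis and G. longipennis, and for Sodalis in the first three.

Including the abdomen seems more thorough, but PCR also detects parasites that were merely swallowed, which can inflate apparent infection. After an infected meal, expect ITS1 PCR to detect trypanosome DNA for up to about a day in heads and eight days in abdomens. Wild flies feed about three or more days apart, so using heads should reduce, though not eliminate, meal-derived positives. The detection times, and the advantage of heads, rest on bench experience.

The abdominal signal may be DNA lingering from dead parasites, but this has not been shown. It could instead come from live, immature midgut infections, which heads would miss. Accuracy against dissection or whole-fly extracts is not established, nor are clearance times with more sensitive assays.

1. Collect flies into 95% ethanol and store at 4 °C. Record site, species, sex, wing-fray age and visible blood meals.
2. Remove the head with its proboscis, using a new blade and dish per fly. Between flies, soak forceps in 10% bleach for over three minutes and rinse. Keep the abdomens.
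3. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in 60 µL (100 µL for abdomens).
4. Run trypanosome ITS1 PCR with 20–200 ng DNA in 10 µL for 35 cycles, annealing at 58 °C. Expect about 250 bp for T. vivax, 480 bp for T. brucei and 600–700 bp for T. congolense. Sequence representative bands, and confirm that negative extracts amplify with tsetse primers.
5. For Sodalis, one workable assay targets the haemolysin gene, with 30 cycles and annealing at 54 °C. A negative cannot distinguish absence from low density.
6. To assess co-occurrence, you can model each trypanosome species separately by logistic regression on Sodalis status, sex, age, a combined site-and-fly-species factor and their interactions.

As a check, run both PCRs on some paired heads and abdomens. If abdomen-only trypanosome positives cluster in fed flies and head positives do not, use heads. If head positives also track feeding, exclude freshly fed flies. If abdomen-only positives are common regardless of feeding, dissect fresh midguts. If heads miss Sodalis, add abdomens or qPCR.

Report positives as parasite DNA detected, since they do not prove established or transmissible infection. Dissect when midgut establishment or maturity is the question. Otherwise, if you cannot run the check, screen the head plus proboscis.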